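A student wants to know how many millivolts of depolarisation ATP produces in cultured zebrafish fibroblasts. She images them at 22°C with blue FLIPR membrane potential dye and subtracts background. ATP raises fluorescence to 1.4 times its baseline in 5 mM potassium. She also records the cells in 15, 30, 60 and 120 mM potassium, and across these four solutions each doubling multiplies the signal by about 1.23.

**How should she calibrate?** She should fit ln(fluorescence/baseline) against ln(K/5) above 10 mM, with an intercept, since borrowing permeabilities risks understating voltages. This Nernst slope gives the apparent charge magnitude: |z| = ln(1.23)/ln(2) ≈ 0.30.

**Is that believable?** It is suspiciously low. Limited evidence puts |z| near 0.7, with 1 or more suggesting underestimated changes. Her cells may depolarise less than Nernst predicts because K⁺ does not dominate.

**Can she report a voltage?** She must verify it electrically first. ΔV = (25.4 mV/|z|) × ln(1.4) gives about 28 mV with her slope, but only 12 mV with 0.7.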